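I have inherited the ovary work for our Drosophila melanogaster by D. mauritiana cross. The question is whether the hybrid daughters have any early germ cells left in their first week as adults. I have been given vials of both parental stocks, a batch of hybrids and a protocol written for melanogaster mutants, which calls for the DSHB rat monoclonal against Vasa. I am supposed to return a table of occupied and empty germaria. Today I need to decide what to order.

A blank germarium tells me little unless my antibody recognizes the Vasa made at that stage. The warning comes from melanogaster–simulans hybrids. This monoclonal detects only their melanogaster Vasa, yet only simulans Vasa is detectable through stage 3, so occupied germaria can appear vacant. Support for that pattern is narrow, and I cannot assume that it holds for mauritiana.

I will therefore order a polyclonal raised in another host and test both antibodies on each parent's germaria. My scoring antibody must work in both species.

Next I will double-stain hybrids, adjusting the microscope on their germaria. The number positive only with the cross-reactive antibody, divided by all those positive with it, will estimate the monoclonal's miss rate. A Western band or a labeled older egg chamber would not settle this, since neither shows which allele is expressed at the tip.

Before entering "empty," I will look for spectrosomes and fusomes with alpha-spectrin and identify somatic cells with Traffic jam. My table will name the antibody and explain how I picked ovaries.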